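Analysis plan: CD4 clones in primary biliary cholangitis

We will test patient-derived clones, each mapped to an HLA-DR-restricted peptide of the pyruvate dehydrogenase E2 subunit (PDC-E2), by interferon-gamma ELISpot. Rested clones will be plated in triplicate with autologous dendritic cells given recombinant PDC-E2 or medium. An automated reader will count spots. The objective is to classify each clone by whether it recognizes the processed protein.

The medium wells will themselves be tested for HLA dependence, using anti-DR and matched isotype at 10 µg/mL each. Dendritic cells carry PDC-E2 in their mitochondria and might present it unaided. A stimulation index would then divide one specific response by another and classify an autoreactive clone as negative.

Protein wells will receive the same antibodies. The layout will be duplicated with autologous monocytes, which may stimulate less at baseline.

For each clone and presenter, we will report two spot-count contrasts:

- The loading effect is protein minus medium.
- The resting recognition is medium with isotype minus medium with anti-DR.

Triplicate variation and an unrelated clone will determine cutoffs. Clone-only wells will measure spontaneous secretion.

A blockable loading effect will count as positive. Clones with strong resting recognition will remain candidates, and their loading effect will be judged on monocytes. Poor processing will be inferred only when peptide works, baselines are low, and the protein preparation stimulates another clone.

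The prevalence of resting recognition is unknown. Assigning it to PDC-E2 will require knockdown and additional donors matched solely at the restricting allele.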